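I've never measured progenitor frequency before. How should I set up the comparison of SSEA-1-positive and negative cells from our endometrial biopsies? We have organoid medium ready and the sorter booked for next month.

Use a limiting dilution assay. Sort live, single EpCAM-positive cells into SSEA-1-positive and negative fractions, gating with a fluorescence-minus-one control. Exclude CD45-positive cells, since neutrophils also carry SSEA-1.

Seed 3, 10, 30, 100, 300 and 1,000 cells per well in 5–10 µL Matrigel in 96-well plates, with 12 wells per dose. Include 10 µM Y-27632 for the first three days and feed every two to three days.

Around day 14, score wells blind as positive or negative for any organoid above 50 µm. A fraction making smaller clones can falsely appear progenitor-poor, so check by replating your first donor's wells individually into a colony assay, including apparently empty ones. If the scores disagree, score all donors by replating. Without this check, report only visible organoid-forming frequency.

The free ELDA web tool gives frequencies with confidence intervals. Compare fractions within each donor, aiming for five or six donors, and record organoid size, cycle phase and hormone use.

Pilot one unsorted biopsy now to check yield and dose range, then passage some organoids to confirm self-renewal.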